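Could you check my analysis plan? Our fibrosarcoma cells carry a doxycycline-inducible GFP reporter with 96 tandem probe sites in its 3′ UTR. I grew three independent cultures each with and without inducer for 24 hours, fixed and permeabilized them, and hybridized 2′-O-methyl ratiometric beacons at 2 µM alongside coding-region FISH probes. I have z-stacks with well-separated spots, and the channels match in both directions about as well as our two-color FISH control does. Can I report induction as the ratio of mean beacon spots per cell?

Yes, the ordinary ratio is appropriate here.

A concentration of 2 µM would deserve attention if you were electroporating living cells. In some lines, 2′-O-methyl beacons bound to tandem 3′-UTR sites raise the target's mRNA and protein over the following day, probably by stabilizing the transcript. That calls for the lowest dose that gives full detection, plus a separate expression check. Your cells, however, were fixed before they met the probe. Transcription, decay and translation had already stopped, so the beacons could not have changed expression.

What remains is counting accuracy, and your FISH comparison addresses it. Go ahead as follows.

1. Detect spots in three dimensions, using the same settings for both conditions.
2. Calculate mean spots per cell for each culture, including cells with no spots.
3. Divide the induced mean by the uninduced mean.
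4. Estimate uncertainty using the independent cultures as replicates.

Report both means alongside the ratio, since a small uninduced count makes fold induction noisy. You have no need to repeat the experiment with less probe.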